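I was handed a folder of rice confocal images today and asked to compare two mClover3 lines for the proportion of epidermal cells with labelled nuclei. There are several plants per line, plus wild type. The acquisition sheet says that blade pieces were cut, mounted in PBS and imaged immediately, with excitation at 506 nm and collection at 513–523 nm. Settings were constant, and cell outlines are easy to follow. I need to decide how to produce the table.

My first thought is that mClover3 can disappear from rice blades that go into ClearSee with too little fixation. For cleared material, I would want to see that the surface had been scraped and the pieces fixed for three hours under cycled vacuum before I trusted a dark nucleus.

The sheet settles that, though. These pieces were imaged fresh in PBS, so there was no processing step in which that loss could occur. The epidermis is also right at the surface, which leaves me no reason to request cleared samples. I can score the images I have.

I will use wild type to set the background threshold and hold it constant across both lines. With the line names hidden, I will count the epidermal cells fully contained in each stack and mark those with a nucleus above threshold. Dividing positives by the total gives me one proportion per plant. The table will show those values with each line's mean and spread, and I will compare the lines using plants as the replicates.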